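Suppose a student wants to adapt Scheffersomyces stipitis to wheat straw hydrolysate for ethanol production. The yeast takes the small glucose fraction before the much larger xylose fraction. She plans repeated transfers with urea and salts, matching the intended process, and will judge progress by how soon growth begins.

**What could her measure miss?**

It could miss unused xylose. Engineered Saccharomyces evolved this way in acidic sulfite liquor can start quickly yet leave nearly all of it, probably because undernourished cultures stall before xylose use is rewarded.

**Does that apply here?**

It could, so she should compare urea with yeast extract in the parent's strongest tolerated hydrolysate, measuring xylose at transfer.

**Which medium should she choose?**

She keeps urea if xylose keeps running out as strength rises. Otherwise, she adds several lines with 10 g/L extract, transfers near OD600 20 or higher, and selects on xylose consumption in production medium.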